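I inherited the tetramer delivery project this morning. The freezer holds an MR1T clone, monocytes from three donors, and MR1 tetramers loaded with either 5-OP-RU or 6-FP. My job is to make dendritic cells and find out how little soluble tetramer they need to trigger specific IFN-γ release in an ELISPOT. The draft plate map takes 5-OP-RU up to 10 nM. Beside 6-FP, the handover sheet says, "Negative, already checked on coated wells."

Above all, I need to test 6-FP at every agonist dose with dendritic cells in the wells. The coated check only addressed direct recognition. Once dendritic cells can take it up, that same tetramer may stimulate at the highest concentrations, and assuming a flat line would make me exaggerate specificity there.

I will redraw the map with paired series from 0.005 pM to 10 nM. Each donor also gets wells holding just dendritic cells and clone, which will define background.

For 5-OP-RU, I will fit spots = bottom + (top − bottom)/(1 + (EC50/dose)^h), with h as the slope, expecting an EC50 of roughly a picomolar or less. If 6-FP climbs without levelling off, I will simply record where it leaves background. My working dose must lie below that point and on the rising part of the agonist curve.

My clone may behave differently, since the evidence rests on a single one. Nor would a rise prove that 6-FP is an agonist, because explanations such as trace contaminants remain untested.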